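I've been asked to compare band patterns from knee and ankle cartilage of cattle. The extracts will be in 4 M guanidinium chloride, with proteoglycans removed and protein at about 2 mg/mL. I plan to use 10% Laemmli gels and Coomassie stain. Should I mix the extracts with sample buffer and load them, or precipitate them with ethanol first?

What makes me hesitate is that the solvent holding my sample forms a solid with a reagent the separation needs. But a clash like that needn't ruin a separation. If enough analyte moves on while the solid stays at the entrance, the mess looks worse than the result.

Here guanidinium will precipitate dodecyl sulfate in the wells, and enough SDS-coated protein probably enters the gel early to give a pattern. Assuming empty lanes would commit me to a cleanup I may not need. Direct loading works for insoluble nuclear proteins, though the evidence is thin and recovery is unmeasured. For cartilage I'll check it by running a known protein mixture with and without guanidinium, in well-separated lanes, looking for losses or shifts.

So I'll try direct loading, since about 3 M guanidinium can give resolved Coomassie lanes, and keep ethanol in reserve. Each 30 µL of extract gets 10 µL of water to reach 3 M, then 10 µL of 5× Laemmli buffer. I'll boil, load promptly and run at 80 V until precipitate has formed and the dye has entered the stacking gel. Only when both have happened will I switch off, flush the wells, replace the running buffer in the gel compartment and finish the run.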